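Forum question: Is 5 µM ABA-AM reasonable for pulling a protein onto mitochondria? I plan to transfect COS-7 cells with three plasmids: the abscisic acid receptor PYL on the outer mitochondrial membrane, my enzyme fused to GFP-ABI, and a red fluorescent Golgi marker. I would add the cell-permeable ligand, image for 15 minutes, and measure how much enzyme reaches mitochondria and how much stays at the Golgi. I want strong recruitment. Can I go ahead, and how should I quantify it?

Best answer: Yes, go ahead with 5 µM.

Micromolar ABA-AM causes a selectivity problem when cells also express PYR^Mandi, a related receptor engineered to respond to mandipropamid. ABA-AM can weakly activate that receptor, so ABI goes to two destinations. Your three plasmids encode just one receptor, PYL, and the Golgi construct is only a marker. That leak cannot occur in your cells, so it gives you no reason to cap the dose at 200 nM.

Run an ordinary recruitment experiment.

1. Prepare matched wells for ABA-AM and vehicle, with the same final solvent concentration in each.
2. Label mitochondria with a far-red dye if your PYL construct has no fluorescent tag. You need an outline that does not depend on the GFP signal.
3. Choose healthy cells with moderate expression. Set the exposure so that mitochondria will not saturate the detector as they brighten, and keep it fixed.
4. Record a few baseline frames, add ABA-AM to 5 µM or add vehicle, and image at regular intervals for 15 minutes.
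5. Draw mitochondrial and Golgi masks from their marker channels, excluding pixels where they overlap. Select a patch of cytosol as well.
6. Subtract the background, then divide mean mitochondrial GFP by mean cytosolic GFP in every frame. This gives your recruitment curve.
7. For the Golgi, divide its background-corrected GFP by its own baseline value, correcting for bleaching with the whole-cell signal. A ratio to cytosol would mislead here, because the cytosol itself empties.
8. Repeat with independent transfections, and compare treated cells with vehicle cells at the same time points.

If mitochondrial enrichment rises with ABA-AM and stays flat with vehicle, conclude that PYL has recruited your enzyme, and keep 5 µM as your working dose.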